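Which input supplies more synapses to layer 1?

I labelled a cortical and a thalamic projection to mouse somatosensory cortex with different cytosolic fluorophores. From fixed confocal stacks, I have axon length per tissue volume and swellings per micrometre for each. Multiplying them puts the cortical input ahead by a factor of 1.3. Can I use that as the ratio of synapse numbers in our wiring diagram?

Swellings appear wherever an axon holds extra fluorescent cytoplasm, whether around a synapse, a lone mitochondrion or nothing in particular. Synapses on thin shafts may produce no swelling. Depending on the preparation, a third or so of swellings may be non-synaptic, and perhaps a quarter of synapses may be missed, or either error may be small. A size cutoff will not reliably sort them.

For each input, presynaptic density is pN/(sL). Here N/L is swellings per length, p is the fraction of swellings that are synaptic, and s is the fraction of sites detected optically. Your ratio therefore becomes 1.3 × (p/s for cortex)/(p/s for thalamus). If you assume p = 0.6 for cortex and 0.9 for thalamus, with equal s, it drops to about 0.87 and your ranking reverses.

Published estimates are sparse and disagree, and whether pathway or method is responsible is untested. Check each projection yourself:

1. Image the axons and labelled blood vessels confocally, then collect volume electron microscopy (EM) of that tissue, at least 40–50 µm per side.
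2. Fit an affine registration to vessel branch points.
3. Trace EM axons crossing a 5 µm box at your axon's predicted position. Drop those straying over 5 µm from its path. One usually remains after about 40 µm, though parallel bundles probably need longer.
4. Confirm it with independently marked swellings, and use these as landmarks for its neighbours. Check your optical tracings for errors too.
5. Score the optically identified swellings for synapses to get p, and search the intervening shafts to get s.
6. Recalculate the ratio, carrying the uncertainty in all four fractions and resampling axons or animals.

Without EM, give 1.3 as a raw swelling ratio, with a labelled sensitivity range that varies p and s separately for each input. If it spans 1, leave the ranking open.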